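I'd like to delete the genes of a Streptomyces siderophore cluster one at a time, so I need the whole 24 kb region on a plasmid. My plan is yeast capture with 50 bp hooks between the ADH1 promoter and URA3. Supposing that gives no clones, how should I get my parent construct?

Switch to 1 kb boundary arms placed outside the complete promoter–URA3 cassette, one on each side. This yields mostly correct clones for Streptomyces clusters that short hooks miss and for which long arms alone give largely empty vector. Extending your hooks in place won't do, because that gap takes only about 130 bp. Linearize in a short linker between promoter and gene, transform URA3-deficient spheroplasts along with digested genomic DNA, and select for the backbone marker on 5-FOA, which kills cells with reclosed vector. Confirm both ends and the middle by PCR, then start your deletions.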